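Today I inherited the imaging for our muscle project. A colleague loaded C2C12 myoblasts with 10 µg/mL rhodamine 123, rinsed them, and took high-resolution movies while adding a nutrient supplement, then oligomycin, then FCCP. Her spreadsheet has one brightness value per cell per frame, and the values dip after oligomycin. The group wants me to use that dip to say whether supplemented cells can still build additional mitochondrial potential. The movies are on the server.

Oligomycin was added on top of a quenching dye load, and that combination makes me cautious. The spreadsheet only works if mitochondrial brightness holds still. With mitochondria outshining the cytosol tenfold or more, losing 5% of their light could look like losing half the cytosolic dye. Oligomycin can dim them in insulinoma cells. I don't know whether myoblasts behave likewise, so I need the movies.

The nucleus can stand in for the cytosol, provided no mitochondria wander into my region. I'll high-pass filter spatially to pick them out, project the maximum over all time points, and draw inside the nuclear gaps. Then I'll measure the unfiltered originals there, remove background, divide by baseline, and confirm a rise with FCCP.

Next I'll line that up against the filtered mitochondrial signal and her cell averages. If the nucleus dips too, I have semiquantitative evidence of hyperpolarization, worth confirming with nonquenching TMRM. If only the other two dip, I can't claim any. Should the nuclei prove indistinct, I'll tell the group these recordings cannot answer the question.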